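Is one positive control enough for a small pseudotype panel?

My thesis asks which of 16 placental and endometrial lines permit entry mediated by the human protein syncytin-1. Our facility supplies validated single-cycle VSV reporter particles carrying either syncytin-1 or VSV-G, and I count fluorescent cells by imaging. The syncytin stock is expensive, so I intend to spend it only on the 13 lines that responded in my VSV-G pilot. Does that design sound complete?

Top answer: I would buy enough for all 16. Failing with VSV-G does not establish that a line cannot express the reporter, and you could be throwing away a strong syncytin-1 positive. With just one test envelope, also request a broadly active control that uses a different receptor, such as the amphotropic murine retroviral envelope, on the same core.

Run everything against replicate, dose-matched envelope-free wells, revisit negatives at about 72 hours, and interpret reproducible signals this way:

- If syncytin-1 works, the line counts, whatever the controls do. When it works alone, check specificity by knocking down its receptor, ASCT2.
- If either control works and syncytin-1 fails, the core is functional, which points to a syncytin-1 entry block.
- If all three fail, the line is unresolved until you assay entry independently.

When quantifying, compare unsaturated syncytin-1 titres with the same stock's titre on one susceptible line. Normalising to VSV-G would flatter lines that admit it poorly.

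Direct support comes from a handful of lines and rhabdovirus glycoproteins, so only testing will show whether syncytin-1 enters your three.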